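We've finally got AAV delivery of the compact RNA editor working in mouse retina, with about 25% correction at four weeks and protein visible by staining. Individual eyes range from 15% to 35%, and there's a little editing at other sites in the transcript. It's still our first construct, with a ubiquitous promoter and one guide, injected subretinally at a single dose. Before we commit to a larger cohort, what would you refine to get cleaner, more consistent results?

I'd refine the guide and promoter, then run a small dose study before scaling up. A 25% correction with visible protein is a good start, and 15% to 35% is an unsurprising spread for subretinal injection.

1. Standardise delivery and sampling, the likeliest source of variation. Use one surgeon, one vector lot and a fixed volume, typically 1 µL in adults, with 0.001% Pluronic F-68 to limit adsorption. Record bleb size by OCT or fundus imaging, and set exclusions for reflux and haemorrhage beforehand. If you have material left, plot editing against editor RNA or vector genomes per eye. A close relationship points to delivery.

2. Screen about 10 to 20 guides in cells, varying length and mismatch position, and rank them by correction without other coding changes. For an ADAR editor, bystanders inside the duplex often respond to a shorter guide or an opposing guanosine. Edits that persist with a non-targeting guide call for less editor or a more specific deaminase.

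3. Restrict expression to the cells you need, using GRK1 for photoreceptors or BEST1 for RPE. This spares other cells but won't itself remove bystanders in the target cells. Keep the original construct as a comparator, because expression strength will change.

4. Test three doses, such as 3 × 10^8, 1 × 10^9 and 3 × 10^9 vector genomes per eye, adjusted to bracket your current one. Six to eight eyes each is a reasonable pilot, with vehicle and non-targeting controls. Choose the lowest dose near the editing plateau that preserves outer nuclear layer thickness.

5. Add function and durability, with ERG at four and twelve weeks and RNA-seq for off-targets at the chosen dose. Size the main cohort from that variance, accounting for paired eyes.

Whole-retina RNA dilutes editing with untreated tissue, so a trace of GFP vector to guide dissection is worthwhile in the pilot. If the bystanders prove synonymous and function improves, I'd keep the current guide.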